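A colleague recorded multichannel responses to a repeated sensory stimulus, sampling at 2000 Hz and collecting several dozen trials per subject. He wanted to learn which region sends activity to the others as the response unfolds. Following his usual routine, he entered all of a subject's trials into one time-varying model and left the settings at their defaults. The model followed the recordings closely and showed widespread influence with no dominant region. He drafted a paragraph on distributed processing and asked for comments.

The conclusion is premature. His code runs a General Linear Kalman Filter jointly across trials with adaptation constants of 0.02. Fast sampling requires many lags, and under those conditions this estimator can invent enough connections to make a network with one driver look diffuse. Close agreement with the recordings is no defense, because an overfitted model achieves that too.

He should retain the rate and constants, choose an order equal to the longest expected delay times the sampling rate, and refit every trial on its own. He should then compute squared partial directed coherence for each fit, average across trials, and compare the regions' total outflows. Erratic links are damped by averaging while consistent ones remain, at the price of later peaks.

If he needs sharper timing and knows the interaction delays, he can keep the joint model by downsampling to about 500 Hz with antialiasing and quartering the order. These values have a small evidence base, so he should vary the order and constants before claiming that a driver is present or absent.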